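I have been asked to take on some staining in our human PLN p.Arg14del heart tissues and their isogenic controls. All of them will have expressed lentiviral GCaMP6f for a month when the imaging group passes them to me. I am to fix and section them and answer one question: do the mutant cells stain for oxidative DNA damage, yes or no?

A month of GCaMP6f makes me pause, because it partly treats this model. Mutant tissues pull harder with it, and several metabolic and endoplasmic reticulum stress markers fall. If I were estimating lost force or the overall burden of stress, I would need tissues without the sensor.

My question, though, is just whether oxidative DNA damage staining is present. That staining remains detectable in these mutants with the sensor on board, and controls remain negative. The partial rescue does not remove the distinction I am looking for, so another month spent growing untransduced tissues is unnecessary.

I will fix both genotypes alike and stain their sections in one run, using a fluorophore well separated from GCaMP's green signal. I will include a nuclear counterstain and a section without primary antibody, keep exposure constant and score coded slides. My write-up will mention sensor expression and give a positive or negative call for each genotype.

I am going ahead with the imaging group's tissues.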